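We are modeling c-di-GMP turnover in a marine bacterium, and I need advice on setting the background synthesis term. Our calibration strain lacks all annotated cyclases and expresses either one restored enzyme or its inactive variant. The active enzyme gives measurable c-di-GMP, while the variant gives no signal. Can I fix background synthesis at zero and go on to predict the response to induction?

Leave that term open until you have measured the deletion strain with empty vector. Dead cyclases can hide a pool as large as wild type's, and pseudogenes may keep synthesizing through catalytic domains downstream of a premature stop. Your fit would assign that production to the restored enzyme.

This is not seen consistently, so check by growing empty-vector deletion and wild-type cultures beside both constructs, with matched induction, antibiotics and growth stage. Constrain the background with the empty-vector deletion value, and model the variant separately. Enter any nondetect as a range from zero to the detection limit.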